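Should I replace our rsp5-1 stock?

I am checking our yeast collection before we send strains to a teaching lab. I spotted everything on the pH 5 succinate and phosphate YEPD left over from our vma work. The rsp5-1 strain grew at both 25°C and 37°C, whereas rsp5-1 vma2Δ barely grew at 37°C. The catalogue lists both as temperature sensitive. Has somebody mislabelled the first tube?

Best answer: Keep the tube for now. YEPD buffered to pH 5 suppresses rsp5-1, as it does glc7-12, so a correct stock should grow there at 37°C. Adding a vma deletion makes growth very poor again, which fits your second strain.

Spot the stock beside wild type on buffered and unbuffered YEPD at 25°C and 37°C. If it fails only on the warm unbuffered plate, it is behaving properly. If it grows on both warm plates, check the strain and incubator. Evidence for this effect is limited, so run the check before shipping.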